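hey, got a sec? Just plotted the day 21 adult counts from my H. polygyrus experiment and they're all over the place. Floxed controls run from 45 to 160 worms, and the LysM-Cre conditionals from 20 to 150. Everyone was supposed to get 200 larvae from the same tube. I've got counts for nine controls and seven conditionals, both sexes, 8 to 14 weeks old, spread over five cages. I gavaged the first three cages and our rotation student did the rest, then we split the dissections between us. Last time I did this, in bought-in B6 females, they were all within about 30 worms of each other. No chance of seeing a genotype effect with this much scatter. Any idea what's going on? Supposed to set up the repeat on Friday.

My best bet is uneven dosing. L3 settle quickly, so the same tube can deliver very different doses, and a second gavager adds variation. Next is the mix of mice, since sex, age and cage can all affect burden, and your bought-in females were much more uniform. Third is recovery, as tangled or mucus-covered worms are easily undercounted.

Before Friday, replot the counts by gavager, dosing order, sex, cage and dissector. A drift with order suggests settling, a step between people suggests technique, and higher counts in males suggest biology. These may overlap with only five cages, so treat them as clues.

For the repeat, count motile larvae, adjust to 200 in 200 µl, and have one experienced person gavage, resuspending before drawing each single dose. Dispense mock doses through the needle at the start, middle and end, and count them. Try that beforehand with both of you, too, as it's the quickest test.

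Use co-housed littermates in a narrow age range, either one sex or balanced, and alternate genotypes when dosing. Have one person count blind, teasing clumps apart and rechecking the mucosa.

If the mock doses are tight and the scatter persists, check the line's background and increase group sizes, with sex and cage in the analysis.

If you started with more than seven conditionals, check for losses around days 7 to 9, when emerging larvae can cause fatal gut bleeding in mice with impaired monocytes or macrophages. Survivors' counts could then be biased, so report survival too and pilot a lower dose in both genotypes.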